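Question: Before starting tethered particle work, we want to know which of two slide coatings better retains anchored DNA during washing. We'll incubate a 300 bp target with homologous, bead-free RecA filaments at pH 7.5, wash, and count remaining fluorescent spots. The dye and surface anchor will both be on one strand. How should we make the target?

Best answer: The easy choice is a short duplex paired to both ends. Once immobilized, such DNA is rarely invaded, probably because it lacks an open starting point. In RecA bead assays at this pH, it gives almost no exchange, which is why targets there need single-stranded tails.

Exchange may well be scarce on your slides too, but it can't change your count. It only replaces the partner of the anchored strand, and your dye stays put in either case. Make an ordinary blunt PCR product with one primer carrying both anchor and dye, purify it, and compare the fraction of spots retained on each coating.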